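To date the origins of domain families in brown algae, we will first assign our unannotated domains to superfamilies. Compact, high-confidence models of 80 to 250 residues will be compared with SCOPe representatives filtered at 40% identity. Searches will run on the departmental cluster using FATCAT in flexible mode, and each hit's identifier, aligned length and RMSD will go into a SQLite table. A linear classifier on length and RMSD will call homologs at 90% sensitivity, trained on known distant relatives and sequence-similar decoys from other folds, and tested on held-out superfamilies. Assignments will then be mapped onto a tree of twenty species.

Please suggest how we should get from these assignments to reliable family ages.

The main risk to the ages arises before the tree is involved. Flexible FATCAT can introduce twists between rigid segments, and each twist lets it align more residues at a lower RMSD. In domains of 80 to 250 residues, a few twists can reduce the problem to matching helix pairs or hairpins, which unrelated folds share. FATCAT charges for twists in its own score, but your table keeps only length and RMSD, so the classifier sees the improvement without the cost. I think it likely that relatives and decoys will overlap enough for 90% sensitivity to admit many false matches. Compact domains probably gain little from that flexibility anyway.

Poor models are a lesser concern given your confidence filter, and the 40% identity cutoff removes redundancy while retaining superfamily coverage. Holding out superfamilies properly guards against memorization. However, a test on selected pairs can look respectable while a real search fails, because each query meets thousands of unrelated representatives and may have no true relative among them.

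These errors would not average out on the tree. A family's origin is set by its most distant members, so one false assignment can push it back several nodes, and every additional genome offers another chance of that. Missed homologs pull ages the other way, but matter mainly where a deep lineage has only one or two representatives.

I would run FATCAT in rigid mode and retrain, choosing the threshold for high precision, say 95%, among top hits when held-out queries search the whole library, both with and without their own superfamily present. Then place each origin at the last common ancestor of its carriers, allowing losses, and report a range of nodes wherever dropping one species changes the answer. Families reaching the root should be described as at least that old.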